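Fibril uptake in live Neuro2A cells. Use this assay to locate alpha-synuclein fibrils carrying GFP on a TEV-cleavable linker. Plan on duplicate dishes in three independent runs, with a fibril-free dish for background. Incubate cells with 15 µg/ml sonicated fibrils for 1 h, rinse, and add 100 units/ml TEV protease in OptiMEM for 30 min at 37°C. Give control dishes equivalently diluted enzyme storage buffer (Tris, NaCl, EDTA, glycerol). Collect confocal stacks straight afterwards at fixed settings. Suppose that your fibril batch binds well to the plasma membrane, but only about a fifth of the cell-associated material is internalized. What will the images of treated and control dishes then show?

Control dishes will show bright GFP fluorescence outlining the cells, often in patches, together with some puncta inside. TEV-treated dishes will lose most or all of that surface signal and retain the intracellular puncta. After subtracting the fibril-free background, expect treated cells to have roughly a fifth of the control fluorescence. Fibril-free cells should show only faint autofluorescence.

The difference arises because TEV protease cannot cross an intact plasma membrane. It cuts the exposed linkers on surface fibrils, releasing GFP into the medium, where it becomes too dilute to contribute much to the image. The alpha-synuclein itself can remain bound but is no longer visible. Internalized fibrils are protected and keep their label.

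Injury from the protease would matter if it made membranes leaky or detached the cells, but that is very unlikely here. Unlike trypsin, TEV recognises a specific seven-residue sequence and leaves cell-surface proteins largely untouched. Exposure lasts only 30 minutes in a compatible medium, and it begins after the hour of fibril loading. The controls also receive the same storage buffer components, so cells should look equally healthy in both conditions.

Use the optical sections through the middle of each cell to distinguish the rim from internal puncta, and sum the stack to measure fluorescence per cell. Average the duplicate dishes within each run, then report the treated-to-control ratio across the three runs as the approximate internalized fraction.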